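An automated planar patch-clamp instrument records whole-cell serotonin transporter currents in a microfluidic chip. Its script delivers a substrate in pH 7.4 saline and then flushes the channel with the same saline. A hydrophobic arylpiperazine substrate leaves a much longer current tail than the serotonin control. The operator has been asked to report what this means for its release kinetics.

**What else could lengthen the tail?** Neutral amine loads the cell, diffuses back and binds again, just as with a conventional pipette.

**How should the script change?** Use pH 5.5 external solutions from the beginning. Since acid alone can leave misleading tails, follow both substrates immediately with 100 µM cocaine, exchanging within 100 ms.

**What if their fitted rates now match?** Rebinding explained the entire gap, and neither off-rate is resolved. Results elsewhere are mixed, so verify this on your chip with paired saline and cocaine flushes.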